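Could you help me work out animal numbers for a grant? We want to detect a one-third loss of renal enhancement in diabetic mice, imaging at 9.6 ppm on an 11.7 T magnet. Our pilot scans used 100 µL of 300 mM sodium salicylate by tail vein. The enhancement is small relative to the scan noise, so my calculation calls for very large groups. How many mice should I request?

Revisit the agent before fixing the numbers, because sodium salicylate is not your ceiling. Aspirin DL-lysine only becomes visible after hydrolysis, but that takes minutes, and it apparently reaches the kidney better. It may enhance faster and roughly triple your signal. This is weakly documented and unestablished in diabetes, so check tolerability and pilot both agents at your present molar dose in both groups. Measure baseline-subtracted contrast at their shared 30–40 minute peak. Then use n ≈ 16(SD/difference)² per group, for 80% power at 5% significance, with the better agent's own standard deviation and target difference.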